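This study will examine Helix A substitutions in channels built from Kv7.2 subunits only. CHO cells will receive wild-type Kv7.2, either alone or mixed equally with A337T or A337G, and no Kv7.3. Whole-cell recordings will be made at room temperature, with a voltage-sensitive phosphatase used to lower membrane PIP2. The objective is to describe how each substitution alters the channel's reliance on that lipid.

The primary analysis will compare absolute current density at +40 mV across all three channel compositions, each with and without the PIP2-producing kinase PIP5K. A rise in wild-type current will serve as the positive control. Catch-up will be judged from the gap between mutant and wild type under each condition.

This comparison takes priority because both substitutions slow current decay while increasing the need for PIP2, even when Kv7.3 is absent. An analysis confined to normalized decay would invite an unsupported claim of stronger binding.

Secondary outcomes will be decay during a 10-second phosphatase activation at +100 mV and recovery during 30 seconds at −20 mV. Each will be tabulated separately and checked against the direction of rescue. Neither kinetics nor rescue will be converted into affinity, since an apparent ranking would require PIP2 analogues on excised patches.

Low current that responds poorly to the kinase will prompt tests of trafficking and conduction. A slowly decaying mixture whose deficit closes will be classified as having an increased PIP2 requirement and a slowed depletion response, with affinity unranked.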